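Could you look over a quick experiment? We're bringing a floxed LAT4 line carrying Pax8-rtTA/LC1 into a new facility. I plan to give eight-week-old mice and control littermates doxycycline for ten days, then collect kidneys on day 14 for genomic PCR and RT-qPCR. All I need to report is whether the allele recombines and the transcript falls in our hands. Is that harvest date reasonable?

Yes, day 14 suits that question. A longer wait matters in this line when the conclusion concerns LAT4 protein or amino acid reabsorption, since much of the cortical protein is still present at two weeks. Your report concerns DNA and RNA, and by then a successful induction has already removed nearly all of the transcript.

Give both groups 2 mg/mL doxycycline in 2% sucrose drinking water for the ten days, making it fresh every two to three days. At harvest, take the same region of kidney from each mouse and divide it for DNA and RNA extraction.

Run the genomic PCR with primers that distinguish the recombined allele from the intact floxed one. Some intact allele is expected, because kidney also contains cells outside the tubules. For RT-qPCR, place a primer within the deleted region, normalize to your usual reference gene and express each knockout relative to the control mean.

Keep the day 14 harvest. If you see the recombined product and a large fall in mRNA, report that induction works in your facility.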